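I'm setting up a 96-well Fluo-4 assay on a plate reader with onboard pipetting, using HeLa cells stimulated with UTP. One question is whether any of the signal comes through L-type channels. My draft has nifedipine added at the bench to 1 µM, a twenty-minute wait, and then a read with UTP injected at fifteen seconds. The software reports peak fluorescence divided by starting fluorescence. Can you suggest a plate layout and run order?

Move the nifedipine addition inside the reader. The drug can increase cytosolic Ca²⁺ in some non-excitable cells, and your software would fold that increase into its denominator. A well could reach the same peak as its control and still be scored as inhibited. An early transient could also drain stores before reading begins. The evidence covers few cell types, so let the plate tell you whether HeLa cells are affected.

1. Give the first columns to depolarisation. Bring the wells to about 50 mM KCl with a buffer in which KCl replaces NaCl mole for mole, alongside ordinary buffer additions. Then inject UTP. If the cells respond only to UTP, L-type channels are unlikely to matter and you can skip the blocker.

2. Otherwise, assign unused wells to nifedipine or matched solvent. Read for two minutes, dispense to 1 µM from a light-protected source, and read through the entire incubation. Five to ten minutes is a suitable pilot.

3. After subtracting background, compute ΔF/F₀ = (F − F₀)/F₀, with F₀ the well's mean fluorescence before any addition. Compare with baseline scatter and solvent wells, since pipetting can trigger signals. Fluo-4 offers no second wavelength as a cross-check, so include cell-free drug wells to look for optical artefacts.

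4. Should nifedipine produce a signal, stop using it as your L-type test. Neither renormalising nor subtracting drug-only wells restores the cells' original condition. Put a blocker from another chemical class through the same check.

5. Should the wells stay level, inject UTP on top of the drug, and challenge other treated wells with potassium. Compare peak and plateau with solvent wells on the same plate, and repeat on independent plates.

A positive call requires depolarisation-evoked entry, plus reduction of both that entry and the UTP signal by a blocker that is inactive alone. Without these, try Ca²⁺ removal and add-back to investigate store-operated or TRP entry.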